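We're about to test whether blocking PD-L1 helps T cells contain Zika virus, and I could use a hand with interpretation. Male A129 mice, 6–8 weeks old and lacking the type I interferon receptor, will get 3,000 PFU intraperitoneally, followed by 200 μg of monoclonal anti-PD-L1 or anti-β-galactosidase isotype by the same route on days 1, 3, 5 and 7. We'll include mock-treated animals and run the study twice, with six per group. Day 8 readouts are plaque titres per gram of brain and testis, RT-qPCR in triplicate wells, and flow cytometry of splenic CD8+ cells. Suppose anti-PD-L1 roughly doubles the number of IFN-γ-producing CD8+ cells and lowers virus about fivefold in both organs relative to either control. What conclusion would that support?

I picture a CD8+ cell in one of these mice meeting Zika antigen over the first few days, dividing and raising PD-1 as it activates. It cannot sense type I interferon, but IFN-γ can still induce PD-L1 on its neighbours, so there is a brake to release without any need for chronic exhaustion. Dosing every two days covers that expansion, and on day 8 the cell should be near its effector peak with antibody still present.

Could the antibody be suppressing the virus directly? A virion encounters an IgG directed at a host surface protein, with no expected affinity for its envelope, and then replicates inside cells, beyond the antibody's reach. An accidental effect would have to produce a fivefold reduction in two organs, while generic immunoglobulin effects are covered by the isotype. I find that unlikely, especially when the intended immune effect is visible.

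I also wonder whether the cell I count is the one doing the work. It sits in the spleen, while virus is measured in brain and testis, and CD4+ and myeloid cells experience the blockade too. Splenic effectors do travel to infected tissues, and doubling their numbers could plausibly yield a fivefold difference over several rounds of infection. Other cells could share the credit, but that would leave the treatment effect intact.

I would conclude that PD-L1 blockade strengthens the IFN-γ-producing CD8+ response and improves day 8 control of Zika in the brain and testis of these male A129 mice. That supports your hypothesis that PD-L1 restrains protective T cell immunity. The stronger claim that CD8+ cells are required for the benefit would need CD8 depletion during blockade.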